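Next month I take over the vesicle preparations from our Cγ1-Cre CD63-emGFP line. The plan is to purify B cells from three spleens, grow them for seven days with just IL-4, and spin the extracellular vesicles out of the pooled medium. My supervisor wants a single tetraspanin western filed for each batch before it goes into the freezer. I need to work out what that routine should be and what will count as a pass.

My first instinct is to take whichever tetraspanin antibody we have, but the stimulus matters in this line. IL-4 alone reliably yields CD9 on the blot, while CD81 and CD63 cannot be counted on. LPS plus IL-4 yields all three strongly. Picking at random could have me binning usable batches, so CD9 is my marker.

I also need to know where the band comes from, because serum or debris might supply CD9. I will check the choice once.

1. I will incubate three sets of flasks together for seven days: cells with 10 ng/mL IL-4, cells with that IL-4 plus 3 µg/mL LPS, and medium without cells. All will contain 10% exosome-depleted serum.
2. I will clear the media, then pellet them at 118,000 × g for 70 minutes at 4 °C.
3. I will load 10 µg of vesicle protein per lane under non-reducing conditions. The blank gets matched by volume, so it represents as much medium as the IL-4 lane does.
4. I will probe for CD9 with Cell Signaling 98327S at 1:1000, and also for CD81 and CD63.
5. I will compare the IL-4 lane with the blank. Clearly stronger CD9 supports the marker, though debris remains possible. Similar CD9 means it cannot pass a batch. If CD81 or CD63 rises above the blank, I can use that too.
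6. I will inspect the LPS plus IL-4 lane. Any marker missing there as well sends me to check its antibody, and missing CD63 also sends me to check that the cells carry the reporter.

Once the pilot supports it, my routine will be one CD9 blot with a medium blank alongside. A batch passes when it clearly beats the blank, and I will not fail it just for lacking the other two markers.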